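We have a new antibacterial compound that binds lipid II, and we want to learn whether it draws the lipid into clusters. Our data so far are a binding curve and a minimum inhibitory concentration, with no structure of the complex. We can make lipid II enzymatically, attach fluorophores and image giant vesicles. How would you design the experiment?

The customary design attaches NBD to the pentapeptide's lysine, but this can make a ligand that engages the stem appear unable to cluster lipid II. With your interface unknown, leave the entire headgroup unmodified.

Build azido-lipid II from phosphorylated omega-azido undecaprenol, using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Couple it at 0.1 mM to NBD-alkyne (0.3 mM) using copper sulfate (0.1 mM), THPTA (0.5 mM) and ascorbate (1 mM) in equal parts water and methanol, overnight at room temperature, protected from light. After DEAE cellulose purification and a phosphate assay, incorporate about 0.4 mol% into DOPC vesicles. Illuminate at 488 nm and look for patches that require your compound.

Next, verify assembly without any fluorophore, using atomic force microscopy on supported membranes containing either 1 mol% native lipid II or none. Support for the tail position is still narrow, and a compound that recognises the tail might be disturbed by it. If no patches appear, try a second position and compare binding to probe and native lipid before believing the result.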